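A hasty reader, seeing that a glucocorticoid fails to make purified rat insulin-producing cells divide, would call the compound inactive. Yet cells kept for about a week without serum can lose a response that they had during their first three days. They remain alive, and the reason for the change is unknown.

Unpurified heart muscle cells derived from human stem cells also depend on their past. Replated after about three weeks, they tend to form sheets that conduct unevenly even after recovery, which can pass for disease. This too is unexplained. In both cases, a well-standardised assay partly reports what happened before it began.

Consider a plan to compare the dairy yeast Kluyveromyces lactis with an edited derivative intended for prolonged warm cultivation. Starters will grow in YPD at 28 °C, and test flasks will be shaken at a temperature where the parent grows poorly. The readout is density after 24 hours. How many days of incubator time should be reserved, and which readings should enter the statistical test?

Both answers depend on the period before measurement. The cool starter corresponds to the wait before dosing or replating, and density to division or conduction. Those cases give no direction for the error, but S. cerevisiae does: a heat-tolerance benefit can be undetectable for the first day or two, possibly because cells still rely on material made before the shift. Suspect the same in K. lactis, where analysing early readings could dilute or miss a real gain. The mammalian cells need an earlier start, whereas yeast needs more generations under test.

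Reserve at least seven days. Maintain five independent lineages per strain at the test temperature, recording OD600 and resetting to 0.1 in fresh medium every 24 hours. Plot every passage to learn whether this species shows a delay, and extend the series until both strains are stable. Specify beforehand that the last three passages will be averaged within each lineage, since successive readings are not independent. Compare the five means per strain with a two-sided Welch's t-test.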